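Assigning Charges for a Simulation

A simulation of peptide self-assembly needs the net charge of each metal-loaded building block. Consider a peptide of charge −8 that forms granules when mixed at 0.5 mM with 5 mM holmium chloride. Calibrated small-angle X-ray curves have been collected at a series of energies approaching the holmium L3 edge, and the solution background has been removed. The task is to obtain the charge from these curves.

The charge is −8 + 3x, where x counts only bound holmium. Granules can also accumulate salt, which survives background subtraction, so a homogeneous-sphere fit may inflate x about tenfold and even reverse the charge. Instead, fit spheres comprising peptide·Hoₓ, separate HoCl₃ and water, giving each solute its own density and volume fraction. With complex and salt number densities n₁ and n₂, the metal density is xn₁ + n₂. Carry only x into the simulation. Because this division depends on the fitting bounds, confirm it against a washed pellet's metal-to-peptide ratio.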